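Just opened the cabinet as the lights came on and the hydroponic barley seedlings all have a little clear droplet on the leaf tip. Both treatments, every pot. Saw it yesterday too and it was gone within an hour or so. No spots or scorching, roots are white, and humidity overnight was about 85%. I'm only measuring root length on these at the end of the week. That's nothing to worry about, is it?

No, that's guttation, and it is normal in barley seedlings. On humid nights transpiration is low, so root pressure pushes a little xylem sap out through pores at the leaf tip, and it dries once the lights come on. With white roots and unmarked leaves, there is nothing to change, and it won't affect your root lengths. Carry on and measure at the end of the week as planned.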